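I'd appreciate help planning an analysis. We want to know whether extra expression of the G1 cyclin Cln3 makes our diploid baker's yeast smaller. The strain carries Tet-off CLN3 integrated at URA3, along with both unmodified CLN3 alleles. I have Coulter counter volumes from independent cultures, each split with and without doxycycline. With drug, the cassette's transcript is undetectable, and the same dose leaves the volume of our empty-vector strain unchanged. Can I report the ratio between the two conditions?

Yes, that ratio answers your question. Comparing a Tet-off strain with itself becomes misleading when the regulated copy is the cell's only source of the gene, because the supposedly normal control may then be short of function already. Your cells retain both CLN3 alleles under their own promoters. The cassette only adds expression, and doxycycline takes that addition away, so there is no lost function for a rescue construct to restore.

Take the median volume of each sample, using the same debris threshold throughout. For every split culture, divide the value without doxycycline by the value with it. Average the logarithms of those ratios, calculate a 95% confidence interval from the t distribution, and convert back to a fold change. Count cultures as your replicates, since cells from one flask are not independent.

An interval lying below 1 supports the conclusion that extra CLN3 expression reduces cell volume. Show the empty-vector measurements beside it to document that the drug alone does not explain the change.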